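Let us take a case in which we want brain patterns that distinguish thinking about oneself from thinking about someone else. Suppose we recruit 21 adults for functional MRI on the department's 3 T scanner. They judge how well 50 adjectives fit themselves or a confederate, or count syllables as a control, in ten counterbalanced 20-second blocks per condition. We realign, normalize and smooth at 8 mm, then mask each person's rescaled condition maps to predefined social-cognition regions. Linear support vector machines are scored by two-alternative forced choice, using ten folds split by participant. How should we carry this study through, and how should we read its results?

We first estimate one map per condition for each person, modelling the blocks with a haemodynamic response and including motion regressors. We then train three classifiers: self against other, self against syllables, and other against syllables. The first addresses our question, while the other two show whether we can detect trait judgement at all.

With thousands of voxels and only 21 people, we might worry that a classifier will simply memorize its data. It may well fit the training maps perfectly, but that would inflate our score only if information from the test participants reached the training step. Here each person's maps stay together in one fold, the mask is defined beforehand, and rescaling a map by its own values borrows nothing from anyone else. With the regularization setting fixed in advance, overfitting can cost us accuracy but will not systematically add to it.

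For each held-out person, we apply the weights to both maps and count a success if the self map scores higher than the other map. This pairing cancels any offset common to that person's maps and puts chance at 50%. We have 21 decisions, so each is worth nearly five percentage points, and roughly 16 correct are needed for two-sided significance at 0.05. We obtain the actual p value by swapping labels within participants and repeating the whole cross-validation.

Finally, we train on everyone and bootstrap participants to see which weights are stable, remembering that the weights predict jointly and do not rank regions by importance. We should expect the comparisons with syllable counting to be the easiest, since those tasks differ most. If self against other also beats the permutation threshold, we can conclude that these regions carry a pattern that distinguishes judging oneself from judging the confederate, and that it generalizes to people the classifier has not seen.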